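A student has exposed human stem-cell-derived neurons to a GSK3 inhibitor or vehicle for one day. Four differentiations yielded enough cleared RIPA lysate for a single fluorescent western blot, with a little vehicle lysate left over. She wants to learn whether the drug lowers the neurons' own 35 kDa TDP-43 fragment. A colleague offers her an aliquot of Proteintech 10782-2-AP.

**1. Which antibody should she choose before committing her samples?**
She should start with Abcam ab57105, diluted 1:1,000 and incubated overnight at 4°C.

**2. Why might the offered aliquot mislead her?**
Despite an immunogen overlapping the fragment, it may reveal only full-length protein. The fragment could more than halve while the blot suggests that nothing happened.

**3. How can she check her choice?**
Results are not consistent across laboratories, so she should test both antibodies on the leftover lysate, looking for a fragment band that would remain quantifiable below half its strength.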